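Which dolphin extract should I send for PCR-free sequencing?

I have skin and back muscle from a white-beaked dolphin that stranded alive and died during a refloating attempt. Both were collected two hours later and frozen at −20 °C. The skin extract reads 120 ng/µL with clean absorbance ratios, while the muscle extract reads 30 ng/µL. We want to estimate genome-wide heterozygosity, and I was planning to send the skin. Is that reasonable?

Yes, go with the skin.

The time to hesitate is when a carcass has mummified. After long exposure to sun and weather, skin may still release abundant DNA, yet that DNA can be more fragmented than what survives in sheltered muscle. Deep muscle frozen without ethanol can then be worth its poorer yield.

Your dolphin was sampled two hours after it died, so its skin never went through that weathering. Skin from such an animal generally works well, whether frozen or kept in 96% ethanol, and it usually supplies the most and purest DNA. You have no reason to switch tissues or prepare extra muscle extracts.

Carry on with ordinary submission checks. Run an aliquot on an agarose gel or an automated electrophoresis instrument, because concentration does not measure fragment size. Then compare integrity, total amount and purity separately with the provider's specifications. Labs do not all agree on how tissues rank, so this also confirms the choice for your own material. If it passes all three, ship it.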